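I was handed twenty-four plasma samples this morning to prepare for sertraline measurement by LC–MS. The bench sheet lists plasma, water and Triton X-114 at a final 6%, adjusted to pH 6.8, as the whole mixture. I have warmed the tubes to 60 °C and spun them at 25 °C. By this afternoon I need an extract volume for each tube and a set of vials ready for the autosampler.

Most people would simply pour off the top liquid, so I ask myself whether that would leave anything unwanted. It can with 20–30% ammonium acetate, when the surfactant may sit above a second aqueous layer that has to come out by microsyringe. My mixture has no added salt, however. That means two layers, with the viscous extract at the bottom, which I will see as I pick up each tube. Pouring is enough. I will decant, record the remaining volume, dilute with ethanol and fill the vials.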